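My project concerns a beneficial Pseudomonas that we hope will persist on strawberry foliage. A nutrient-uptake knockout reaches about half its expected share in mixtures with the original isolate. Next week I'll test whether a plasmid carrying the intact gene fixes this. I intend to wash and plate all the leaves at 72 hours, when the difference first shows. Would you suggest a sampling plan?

Save plants for much later, because plasmid rescue can emerge long after a defect does. Evidence comes from a different leaf bacterium and is sparse, so take dates from your isolate's growth curve: one while numbers climb, one as they flatten, and one far into the plateau, chosen beforehand as decisive.

On each date, sample separate 1:1 competitions of knockout and complemented knockout against the isolate. Divide recovered strain ratios by inoculated ratios and compare their logs. Withhold any verdict of failure until the last harvest, provided the knockout itself still lags then.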